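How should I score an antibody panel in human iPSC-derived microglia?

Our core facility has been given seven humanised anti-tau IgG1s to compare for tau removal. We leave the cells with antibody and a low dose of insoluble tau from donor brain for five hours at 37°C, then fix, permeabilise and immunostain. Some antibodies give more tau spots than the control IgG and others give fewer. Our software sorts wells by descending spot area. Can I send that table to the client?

First establish which direction means removal in your cells. Spot area reflects tau taken up minus tau degraded. In primary mouse microglia, an IgG1 that engages Fcγ receptors can roughly halve staining, while preventing engagement can double it, apparently because complexes enter and persist. If your cells behave similarly, the table puts the worst clearers first. That evidence is thin, and other cells or isotypes can brighten with antibody, so let controls decide.

1. Premix tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Run irrelevant human IgG1, tau-only and untreated wells alongside.
2. Use a time course to find when control tau stands well clear of background. Do not treat a short incubation as pure uptake.
3. Detect a distant epitope with a rabbit antibody and a secondary that does not recognise human IgG. Record above-background spot area per viable cell.
4. Divide each candidate's value by its isotype value to obtain R, separately in three cell preparations.
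5. Run the decisive comparison, using effectorless versions with identical variable domains or titrated blockers of human Fcγ receptors. If dim wells rebound, lowering depends on Fc engagement. A rebound with the matched variant also argues against epitope masking.
6. Titrate chloroquine or bafilomycin A1 from one hour before exposure, both with and without antibody. A rise supports a lysosomal role, but includes basal degradation and gives no clean uptake score.
7. Check arrival in acidic compartments using pHrodo-labelled antibody, with and without tau, because uncomplexed antibody is internalised too. Measure tau depletion from the medium to address uptake.

If these controls support Fc-dependent clearance, rank by 1 − R across doses, largest first. If Fc engagement instead raises staining, report increased cellular tau and leave removal unresolved. Either way, tell the client that a vanished epitope does not prove complete digestion or therapeutic benefit.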